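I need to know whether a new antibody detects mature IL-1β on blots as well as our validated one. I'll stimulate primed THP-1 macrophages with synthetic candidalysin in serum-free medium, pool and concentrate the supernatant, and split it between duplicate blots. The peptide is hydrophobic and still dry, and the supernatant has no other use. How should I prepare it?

Serum albumin often spoils supernatant blots, but your medium has none.

Feeding phagocytes a poorly soluble substance can change both the strength and the route of their response. In water, candidalysin can remain as microparticles, act weakly, and cause NLRP3-dependent release that may be artefactual. Reports vary, so anyone studying potency or mechanism should check for particles and use neat DMSO, at about 1 µM and below.

To mislead you, though, the particles would have to affect the two sides of your comparison differently. Both antibodies see the same pool, and mature IL-1β is the same protein whatever prompted its release.

Go ahead with the customary water preparation, at about 10 µM for three hours. Load matching serial dilutions of the concentrate on both blots, and compare how far down the series each antibody detects the 17-kDa band.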